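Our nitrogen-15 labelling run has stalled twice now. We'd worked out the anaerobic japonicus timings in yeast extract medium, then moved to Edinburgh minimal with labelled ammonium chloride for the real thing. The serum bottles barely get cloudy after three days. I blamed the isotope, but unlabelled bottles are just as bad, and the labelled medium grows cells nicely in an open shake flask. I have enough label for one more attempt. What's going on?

Most likely it's the medium. Japonicus can grow anaerobically in Edinburgh minimal, but results vary between labs for unknown reasons, so test unlabelled first.

Compare your medium at 37 °C (temperature may not be the cause), with added thiamine and pyridoxine, and against a defined alternative: yeast nitrogen base without amino acids, 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/L adenine and 75 mg/L each of uracil, histidine and leucine. Buy the base without ammonium sulfate and add your ammonium chloride. Those four supplements dilute the label, and omitting them may cost growth, so test that too.

Put some CO2 in the headspace if you flush with pure nitrogen. Require growth through two transfers, then redo your timings.

If only yeast extract rescues growth, use a nitrogen-15 algal hydrolysate, after testing its unlabelled equivalent. Ordinary extract or amino acids would dilute the enrichment.

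For the real run, inoculate from a small labelled anaerobic preculture and vent the bottles, because fermentation builds pressure.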